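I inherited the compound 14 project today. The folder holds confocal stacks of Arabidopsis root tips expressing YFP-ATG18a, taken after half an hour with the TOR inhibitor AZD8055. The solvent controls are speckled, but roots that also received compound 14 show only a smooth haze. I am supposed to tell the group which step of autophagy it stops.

My first thought is failed recruitment, but what would ATG18a on countless tiny, stalled membranes look like? It would give this same haze. I need to separate bound from free protein physically.

I'll keep the line, tissue, dose and timing, and harvest uninduced, induced-plus-solvent and induced-plus-compound roots. After homogenizing in cold, detergent-free sucrose buffer, I'll do two 15-minute clearing spins at 1,600 × g, keep an input sample, and collect membranes at 137,000 × g for 20 minutes.

I want ATG18a and ATG12–ATG5 blots of input, supernatant and pellet, with PIP2;7 and UGPase confirming separation. My number is pellet target/PIP2;7 with compound, divided by the same ratio with solvent. A fall with unchanged input would favor poor recruitment or retention.

If it is one or higher, lipidation decides the next question. That needs a 13%, 6 M urea gel and an atg5 null to identify ATG8–PE. Less ATG8–PE would point between binding and lipidation, including lipidation itself, while normal levels would suggest faulty assembly. Aggregates also sediment, so I'll check any retained signal by flotation.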